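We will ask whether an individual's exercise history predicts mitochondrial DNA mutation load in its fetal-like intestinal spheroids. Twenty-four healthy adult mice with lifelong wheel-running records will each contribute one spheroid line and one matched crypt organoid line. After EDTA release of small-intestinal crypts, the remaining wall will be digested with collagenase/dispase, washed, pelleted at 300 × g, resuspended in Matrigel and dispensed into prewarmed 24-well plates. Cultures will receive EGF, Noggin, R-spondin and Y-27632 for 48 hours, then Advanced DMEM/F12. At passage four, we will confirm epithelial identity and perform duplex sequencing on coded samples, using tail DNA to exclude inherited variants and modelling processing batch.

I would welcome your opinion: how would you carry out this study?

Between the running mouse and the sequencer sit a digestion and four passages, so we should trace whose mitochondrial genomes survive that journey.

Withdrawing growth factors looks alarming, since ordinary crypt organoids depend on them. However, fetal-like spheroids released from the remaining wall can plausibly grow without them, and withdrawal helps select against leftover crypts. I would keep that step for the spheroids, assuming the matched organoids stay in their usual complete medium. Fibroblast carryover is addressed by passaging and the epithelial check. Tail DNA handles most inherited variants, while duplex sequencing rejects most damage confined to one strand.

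All of that presumes a line exists to be sequenced. Which step has the least assurance of working in every animal? Crypts grow readily when mixed into Matrigel, but we have borrowed that seeding method for a wall digest, and a mouse with a lifelong running record can be harvested only once. Frequent failures would leave a small and possibly selected set of pairs.

Reasoning takes us only that far. What has been found experimentally is that only a minority of mice give spheroids after direct embedding, while nearly all do if the cells first attach to a gel surface. An underlay beneath gel-suspended cells does not substitute. The evidence is narrow and the mechanism unproven.

We should seed each digest in liquid medium onto 150–200 µL of set Matrigel, allow an hour at 37°C, then remove the medium and overlay with gel. We should first compare this with domes using split digests from a few non-study mice, and begin the cohort once spheroids appear consistently.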